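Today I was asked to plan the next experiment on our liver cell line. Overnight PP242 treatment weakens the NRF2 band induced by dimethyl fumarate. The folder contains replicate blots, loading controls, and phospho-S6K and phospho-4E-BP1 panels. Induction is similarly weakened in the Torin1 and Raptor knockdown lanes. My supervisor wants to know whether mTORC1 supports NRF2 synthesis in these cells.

The usual move is straight to mechanism, which misleads when PP242 is the only evidence. In HEK293T cells it can block induction, probably off-target, while Torin1, rapamycin and starvation do not. Labs' results are mixed, so each system needs checking. Ours has been checked, since Torin1 and Raptor knockdown both reproduce the effect.

I'll go ahead and give 10 μM MG-132 for four hours, with and without overnight Torin1, then compare the loading-normalized NRF2 increases. A smaller increase would fit reduced synthesis, while a normal one would argue against it.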